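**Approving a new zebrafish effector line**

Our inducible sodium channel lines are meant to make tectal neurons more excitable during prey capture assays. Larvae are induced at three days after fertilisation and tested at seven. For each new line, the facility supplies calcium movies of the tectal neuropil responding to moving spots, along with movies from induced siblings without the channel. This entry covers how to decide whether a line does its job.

Judging by these movies could pass nearly silent neurons as active. After days of channel expression, neurite calcium can recover while firing stays suppressed. That evidence comes from flies, so check each line.

1. Patch somata in both groups on day seven, because other ages may differ.
2. Count fast spikes across increasing current steps, excluding slow plateaus, which may admit calcium without spiking.
3. Approve only lines that fire more at equal current, since fewer spikes mean suppression.
4. If patching fails, average ΔF/F across all cell bodies, including silent ones, because somata can reveal deficits that neurites hide.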